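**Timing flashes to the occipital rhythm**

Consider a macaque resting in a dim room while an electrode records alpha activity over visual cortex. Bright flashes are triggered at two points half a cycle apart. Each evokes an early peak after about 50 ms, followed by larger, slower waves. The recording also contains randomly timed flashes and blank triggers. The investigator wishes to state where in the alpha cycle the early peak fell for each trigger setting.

This measurement calls for a causal estimator. A zero-phase alpha filter blends roughly 200 ms of past and future signal. Conditions that are correctly opposed at the flash may therefore appear almost in phase at the early peak, probably because the later waves leak backward. Such a collapse does not show that triggering failed.

The endpoint-corrected Hilbert transform excludes those waves. Take the Fourier transform of a raw segment ending at the peak, remove negative frequencies and double positive ones. Multiply by the complex response of a causal filter passing 0.75 to 1.25 times the animal's alpha frequency. After inversion, the final sample's angle is the phase to report. Triggering accuracy is judged separately, from segments ending at the flash.

Because the filter lags, this phase mainly describes the course of the prestimulus rhythm and cannot exclude a real reset. The distortion's size in monkeys is also uncertain. To gauge it, add the average response to random flashes to the blank trials and apply both estimators. Any convergence produced this way has arisen without resetting.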